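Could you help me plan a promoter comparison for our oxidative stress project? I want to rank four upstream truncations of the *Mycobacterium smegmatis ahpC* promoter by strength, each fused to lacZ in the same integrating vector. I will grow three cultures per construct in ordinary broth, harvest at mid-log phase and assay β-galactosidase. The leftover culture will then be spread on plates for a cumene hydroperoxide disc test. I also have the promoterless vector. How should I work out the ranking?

Use the enzyme assay as planned. In *M. smegmatis*, *ahpC*-lacZ activity understates the mRNA response when the assayed cells have been treated with cumene hydroperoxide. Yours are harvested from ordinary broth, and the oxidant touches only the leftovers, so it cannot affect your readings.

Harvest all constructs at a similar density and measure reaction rates in the linear range. Express activity per milligram of protein, subtract the promoterless background, and calculate the mean and spread of the three cultures. Rank the truncations on those values.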